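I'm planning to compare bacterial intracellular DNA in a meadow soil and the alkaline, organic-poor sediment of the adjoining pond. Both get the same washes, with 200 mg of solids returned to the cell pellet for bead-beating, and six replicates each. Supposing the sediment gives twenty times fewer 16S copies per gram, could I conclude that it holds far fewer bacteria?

Not from that alone, because each set of cells will be broken open among a different kind of particle. Depending on the material, solids can add DNA from attached cells or cause a greater loss, perhaps through binding or shielding. Identical handling therefore needn't give equal recovery.

Returning solids tends to help with soil, whereas in sediment like yours it can leave less than 1% recovered. That would exaggerate the gap, and could even create it. Not every lab sees this, so test both materials.

Spike replicates with roughly 10^7 each of identifiable gram-positive and gram-negative cells, wait 15 minutes, and wash as usual. Extract the cell pellet alone, the solids alone and the mixture, and count each spike by digital PCR. Compare native 16S yields as well, since fresh spikes probably detach more easily. Wherever the mixture trails the pellet, lyse the cells without the solids, and report each matrix's recovery alongside your comparison.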